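Reading quickly, I'd have taken a blank lectin blot for complete conversion. The lectin binds sugar chains ending in GalNAc, and stops binding when engineered plants add fucose to them. But chains that lack GalNAc don't bind either, so the wanted product gets credit for side products. My note: a signal that several things can produce overstates whichever one I name it after.

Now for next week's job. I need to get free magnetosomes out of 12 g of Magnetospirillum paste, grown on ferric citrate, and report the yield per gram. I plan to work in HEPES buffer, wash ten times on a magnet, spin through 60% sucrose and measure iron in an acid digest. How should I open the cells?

An acid digest reports iron from any source, so it is as undiscriminating as that blank blot. Free magnetosomes are my wanted product, and the impostors would be unbroken cells, which also move to a magnet. They would bring unreleased crystals, plus other iron that washes away from broken cells. If I chose a method by iron yield, I might well choose the one that lyses worst.

Whole cells can persist through all ten washes and the cushion, and magnetite may be only 25–45% of their iron. If they are recovered as well as free particles, 90% lysis would put me about 25–45% high. That comes from a mass balance, so I won't use it as a correction. Since lysozyme with detergent can leave roughly a tenth intact, I'll use 20 minutes of cold, pulsed probe sonication, aiming above 99%. I'll count DNA-stained cells before and after, then scan many low-magnification electron microscopy fields. Any survivors mean another disruption and purification before I digest.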